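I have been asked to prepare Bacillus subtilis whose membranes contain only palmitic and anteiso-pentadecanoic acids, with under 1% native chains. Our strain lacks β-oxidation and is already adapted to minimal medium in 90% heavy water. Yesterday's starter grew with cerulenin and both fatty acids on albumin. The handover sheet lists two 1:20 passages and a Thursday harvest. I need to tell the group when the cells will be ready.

I can see where Thursday came from: one twentieth of one twentieth is 0.25%. But that counts only inherited chains and assumes the cells make no more. Clearing native chains and adapting the cells can take five to eight such passages, so I will prepare medium for eight. The evidence for that range is thin, and residual synthesis is only a possible explanation. My own measurements must set the date.

At each passage I will grow to an OD600 of 0.8–1.0, save a pellet, and dilute 1:20 into medium with fresh, titrated cerulenin. A sister tube will get the inhibitor without fatty acids. If it grows, the block has failed, although a clear tube cannot rule out slow synthesis.

Every pellet goes for GC/MS of its fatty acid methyl esters. I will follow the iso-branched chains and anteiso-17:0, along with partly deuterated, cell-made versions of my two supplements. If their total plateaus, I will recheck the cerulenin. Once it is under 1%, I will harvest and measure that material too. For now, I cannot promise Thursday.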